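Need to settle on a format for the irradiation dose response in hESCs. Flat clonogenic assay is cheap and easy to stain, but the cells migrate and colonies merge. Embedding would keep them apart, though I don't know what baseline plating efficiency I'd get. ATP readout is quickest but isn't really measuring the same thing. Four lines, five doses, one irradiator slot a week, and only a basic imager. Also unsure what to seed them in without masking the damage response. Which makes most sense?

The flat clonogenic assay is my best bet, since it measures reproductive survival and suits a basic imager. Merging should be manageable with sparse seeding and early fixation.

1. I'd first pilot each line at 200, 500 and 1,500 cells per well in six-well plates on the usual matrix, aiming for 50 to 100 separate colonies.
2. I'd seed in 10 µM Y-27632 for 24 hours, wash it out, and irradiate about six hours later. It blocks dissociation-induced death and should leave p53-driven killing largely intact, while early removal limits migration. I'd avoid CEPT, whose caspase inhibitor could mask the response, and proprietary cloning supplements.
3. Because hESCs are radiosensitive, I'd start with sham, 0.25, 0.5, 1 and 2 Gy, seeding more cells at higher doses. All four lines go in every slot, in triplicate, for three weeks.
4. A spare plate fixed at irradiation gives me cells per cluster, since early divisions inflate apparent survival and need a multiplicity correction.
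5. Around day seven, I'd stain with crystal violet, count colonies of at least 50 cells, and normalise to each line's sham.

If colonies still merge, I'd switch to Matrigel domes, measuring baseline efficiency in an unirradiated pilot with Y-27632 in both gel and medium. In albumin-free E8, sparse embedded cells may also need 1% serum albumin for the first day. Its benefit varies between labs, so I'd pilot with and without it, and wash it out before irradiating because it can scavenge radicals. ATP is useful for finding the dose range, but it mixes death with arrest.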